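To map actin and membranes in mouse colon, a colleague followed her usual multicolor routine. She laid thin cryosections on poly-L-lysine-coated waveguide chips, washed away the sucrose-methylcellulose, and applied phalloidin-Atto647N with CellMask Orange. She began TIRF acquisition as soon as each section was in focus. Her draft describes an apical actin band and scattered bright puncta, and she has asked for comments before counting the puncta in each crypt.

The counting should wait, because the puncta are probable co-staining artifacts. On waveguides, phalloidin accompanied by CellMask leaves compact, intense deposits that it does not leave alone. It is tempting to blame Atto647N stickiness, but the Atto565 conjugate suffers too. She should describe the scattered spots as likely artifacts and exclude them. The apical band fits known anatomy and remains interpretable.

For measurements, she should prepare serial sections on different chips, giving one phalloidin at about 1:100 and the next CellMask at 1:2,000. Each needs 15 minutes in PBS and two 5-minute washes, with no shared baths. A nuclear counterstain will let her match crypts, though not colocalize fine features.

Immediate acquisition also captures background from membrane dye bound to the chip. She should first send light through the waveguide until tissue-free areas fade no further.

Since the evidence is modest and the mechanism unsettled, she should compare phalloidin alone with her original mixture at the same settings. Spots that persist on bare waveguide without CellMask would point to a different cause.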